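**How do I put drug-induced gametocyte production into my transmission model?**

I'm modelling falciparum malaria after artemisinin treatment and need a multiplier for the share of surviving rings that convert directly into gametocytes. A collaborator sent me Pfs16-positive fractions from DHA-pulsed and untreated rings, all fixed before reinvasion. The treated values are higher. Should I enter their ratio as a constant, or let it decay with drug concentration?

**Best answer:** Neither is justified yet. Same-cycle Pfs16 positivity can increase after DHA while gametocyte output stays flat, so your model could predict transmission from gametocytes that never form. How often this happens is poorly established.

Ask your collaborator for independent reporter data, or for counts of clearly shaped gametocytes four days after treatment, with asexual multiplication blocked. Compute day-4 gametocytaemia / day-1 parasitaemia for each arm, then divide treated by untreated to get your multiplier. Until then, keep the baseline multiplier at one and label any Pfs16-based scenario as unconfirmed.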